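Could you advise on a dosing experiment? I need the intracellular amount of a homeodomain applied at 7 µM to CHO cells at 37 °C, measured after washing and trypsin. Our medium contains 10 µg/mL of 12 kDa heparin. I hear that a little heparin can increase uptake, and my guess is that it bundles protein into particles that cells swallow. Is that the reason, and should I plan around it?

Plan around the effect, yes. Your explanation is the likely one, though it hasn't been proved. For one cationic protein under those conditions, your heparin dose produces micrometre-sized particles, whereas a 20-sugar fragment produces neither particles nor extra signal. Surface aggregates that escape trypsin might contribute too.

The effect itself is clear for that protein: below 25 µg/mL, recovery rises as much as fivefold, and at 100 µg/mL it almost vanishes. Yet small doses suppress another cationic peptide, so matching the ratio doesn't tell you how yours will behave.

Prepare your medium without heparin, then add back 0, 3, 10, 28, 84 and 100 µg/mL, going higher if none inhibits. Keep an inhibiting dose as your competition control. Should you also need to know about heparan sulfate dependence, compare heparinase-treated and untreated cells in heparin-free medium.

If your usual 10 µg/mL raises recovery, examine labelled protein by confocal microscopy with surface fluorescence quenched. Include the extra material in your intracellular dose only once you have seen it inside.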